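At 10 µM, the calcium-binding drug BAPTA-AM can leave cells full of damaged mitochondria. This looks like a specific need for calcium in mitochondrial disposal. However, that dose also stalls the cell's general recycling machinery, so the specific need is exaggerated.

Lake ecologists meet the opposite error with BES, an inhibitor of methane-making microbes. In oxygenated water it can also stimulate methane production, possibly through photosynthetic bacteria. Subtracting treated bottles from controls then undercounts the intended microbes.

Each reagent alters a second contributor to the outcome, and the whole difference gets booked to the first.

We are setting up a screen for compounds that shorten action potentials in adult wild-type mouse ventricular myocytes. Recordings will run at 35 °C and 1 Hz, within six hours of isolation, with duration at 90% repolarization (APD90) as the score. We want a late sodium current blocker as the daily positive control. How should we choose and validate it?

Choosing by drug class assumes that only the named current will change. Yet APD90 pools inward and outward currents, much as a bottle pools methane from every source. As with BES, a side action can push against the intended one, and we would reject good preparations for failing their control.

Ranolazine would cause just this trouble. At 30 µM it prolongs APD90 in these cells while inhibiting late current, even though mice have little of IKr, the potassium current it is known to block. Other potassium currents may be involved. BAPTA-AM can be usable at a lower dose, but no such window can be assumed here, so change the compound.

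1. Use 10 µM eleclazine, which is more selective and shortens APD90 even in healthy cells.
2. Verify late current block with one-second steps from −120 to −20 mV, subtracting the sodium-free trace.
3. Calculate 100 × (drug APD90 − baseline APD90)/baseline APD90 for each cell.
4. Set the daily acceptance range from pilot recordings with time-matched vehicle controls.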